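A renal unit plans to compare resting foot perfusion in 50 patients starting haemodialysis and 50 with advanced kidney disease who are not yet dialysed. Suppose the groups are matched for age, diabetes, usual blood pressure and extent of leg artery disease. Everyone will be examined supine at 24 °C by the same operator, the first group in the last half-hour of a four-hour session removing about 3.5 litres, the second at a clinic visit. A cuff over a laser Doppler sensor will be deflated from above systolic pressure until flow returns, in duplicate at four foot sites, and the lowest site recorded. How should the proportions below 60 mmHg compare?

Skin perfusion pressure reflects the arterial pressure at that moment, less the losses along the leg arteries and small vessels. Matching makes the groups' chronic disease similar, but matching usual blood pressure does not equalise their circulation during the test.

The dialysis group will be measured near peak volume depletion. Removing 3.5 litres in four hours generally outpaces plasma refilling, often lowering systolic pressure by roughly 10 to 30 mmHg and provoking skin vasoconstriction even when brachial pressure holds. A fall in foot readings of roughly 10 to 20 mmHg is plausible. That is enough to matter, since the lowest of four sites will often lie not far above 60 mmHg in such patients. Duplicates, a fixed room temperature and a single operator cannot remove this shift.

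The proportion below 60 mmHg should therefore be higher in the dialysis group, probably appreciably, even if underlying resting perfusion is the same. The excess would largely reflect the session and should not be read as worse chronic foot ischaemia. For a resting comparison, measure before dialysis or on a non-dialysis day, recording brachial pressure at the time. Paired readings before and late in the session would quantify the transient drop.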